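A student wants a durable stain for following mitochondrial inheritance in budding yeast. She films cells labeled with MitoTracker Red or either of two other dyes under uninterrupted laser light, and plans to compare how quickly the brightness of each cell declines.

**Why might cell brightness pick the wrong dye?**

Dye leaving light-damaged mitochondria can remain fluorescent in the endoplasmic reticulum, so cells stay bright, or even brighten, while useful signal disappears.

**What should she measure?**

She should segment mitochondria afresh in each frame, excluding reticulum, subtract background from their mean intensity, and divide by the initial value. She ranks dyes on this curve, with the whole-cell version alongside.

**What needs its own score?**

She should track tubule widening and the outside-to-inside intensity ratio separately. Yeast may behave differently from mammalian cells, so a reticulum marker should confirm any relocation.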